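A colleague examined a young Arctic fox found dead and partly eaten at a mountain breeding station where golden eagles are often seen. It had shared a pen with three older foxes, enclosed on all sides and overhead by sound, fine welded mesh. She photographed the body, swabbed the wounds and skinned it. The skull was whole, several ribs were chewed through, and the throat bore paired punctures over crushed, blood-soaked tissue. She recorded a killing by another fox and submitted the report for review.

Her conclusion is sound. A partly eaten fox deserves extra caution wherever an eagle could have reached it, because feeding can remove the talon wounds from the neck and shoulders. In those circumstances, feathers caught in the mouth during a defensive bite may be the only trace of the attacker. Neither a whole skull nor severed ribs would justify blaming a mammal.

This animal, however, died beneath an undamaged mesh roof. No eagle could have seized it or fed on it, so the ordinary interpretation of the injuries holds. Paired punctures with crushing are the marks of canine teeth, and the bleeding around them shows that the fox was alive when bitten. The chewed ribs are consistent with later feeding by its companions.

The report can be accepted with the routine supporting details, namely scaled photographs, the spacing of the punctures compared with fox canines, and a note on body condition and organs. The station should now review how it groups young animals with older ones.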